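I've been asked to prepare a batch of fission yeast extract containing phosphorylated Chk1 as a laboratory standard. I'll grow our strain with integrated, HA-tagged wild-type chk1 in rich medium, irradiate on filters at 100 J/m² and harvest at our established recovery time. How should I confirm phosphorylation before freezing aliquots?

A band shift is the obvious readout, but it has a detection floor, and a test established on a strong signal can report a modest one as nothing. That's how the usual Notch reporter misses weakly signalling stem cells in the fly gut while marking their neighbours.

For that to happen, my sample would have to respond more weakly than the material the assay suits. Multicopy Chk1 mutants can, because extra copies and the mutation together leave too small a fraction shifted. But mine is integrated wild type under standard conditions, exactly where the shift shows well, and a clear induced shift is sufficient evidence of phosphorylation.

I'll keep part of the culture untreated, make both whole-cell extracts cold with phosphatase and protease inhibitors, and run them in adjacent lanes for an anti-HA blot. Once I see the slower band induced by UV, I'll aliquot the batch.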